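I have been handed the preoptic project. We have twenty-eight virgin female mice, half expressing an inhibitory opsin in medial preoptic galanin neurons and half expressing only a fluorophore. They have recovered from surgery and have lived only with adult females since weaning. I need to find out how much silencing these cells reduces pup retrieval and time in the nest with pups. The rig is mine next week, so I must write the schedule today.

My instinct is to collect baselines, but meeting pups teaches parenting. One undisturbed encounter could establish care that the light no longer overrides, hiding a real effect. I will therefore habituate without pups, skip retrieval screening and run laser ON, OFF, ON, with five-minute tests a day apart and identical treatment of controls. I will test the group-by-session interaction, expecting controls to improve while opsin females falter mainly in session three. The evidence for this precaution is thin and comes from perifornical urocortin-3 activation, so I will pilot both starting orders if I can spare animals.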